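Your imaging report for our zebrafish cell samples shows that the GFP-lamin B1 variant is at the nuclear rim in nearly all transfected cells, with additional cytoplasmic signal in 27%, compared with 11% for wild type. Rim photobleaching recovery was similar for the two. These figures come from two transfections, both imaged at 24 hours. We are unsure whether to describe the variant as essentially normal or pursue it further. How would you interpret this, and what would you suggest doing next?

I would do one more focused round before calling it normal. Lamin B1's farnesyl membrane anchor may hold a poorly assembling variant at the rim and slow its recovery, so both results could look normal for the same reason. Lamin B1 also exchanges slowly, and rim bleaching does not test import. The extra cytoplasmic signal could reflect a partly masked defect. Higher expression could equally explain it, and two transfections cannot establish the difference.

I would proceed in this order:

1. Reanalyse the existing images blind. Plot the cytoplasmic-to-nuclear intensity ratio against total GFP per cell, separately for each transfection, excluding saturated, dying and dividing cells. If the constructs overlap at matched brightness, expression is the likely explanation.
2. Masking is not established for zebrafish lamin B1, so test it by changing the C-terminal CaaX cysteine to serine in both wild type and variant. Compare localisation and recovery within this pair, compartment by compartment, since losing the anchor itself weakens rim targeting.
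3. Run all four constructs in at least three independent transfections, using fresh, sequenced DNA at your usual dose and about a quarter of it, topped up with empty vector. Score around 200 cells per condition at 24, 48 and 72 hours, treating each transfection as a replicate. A difference that fades suggests delayed targeting or transient overload, whereas persistence in dim cells suggests a real defect.
4. Run a GFP blot alongside to compare expression and look for cleavage, since free GFP would give diffuse cytoplasmic signal.
5. If a difference holds, let the pattern and the variant's position guide you. Diffuse signal suggests impaired import or retention, especially with a change near the nuclear localisation signal, so compare it with an import-defective control. Puncta suggest aggregation, which you can test by detergent extraction. A reticular pattern suggests that farnesylated protein is lingering on the ER, which an ER marker would confirm.

If neither pair differs at matched expression, I would stop and report that localisation is comparable to wild type in this assay. A defect seen only without the anchor suggests that anchoring compensates for it. If a difference persists, or there is strong genetic evidence for the variant, move to a knock-in or rescue experiment, because endogenous lamin can mask defects.

For now, you could write: "The variant localised to the nuclear rim, with additional cytoplasmic signal in 27% of cells versus 11% for wild type (two transfections). Membrane anchoring could conceal an assembly or import defect."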